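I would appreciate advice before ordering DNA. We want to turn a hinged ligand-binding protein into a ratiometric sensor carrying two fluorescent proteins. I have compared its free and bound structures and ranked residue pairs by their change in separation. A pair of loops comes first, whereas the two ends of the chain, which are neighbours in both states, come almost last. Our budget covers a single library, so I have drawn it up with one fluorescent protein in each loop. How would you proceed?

I would spend that library on the chain ends, provided function does not require them. Your ranking ignores two things. Inserting two whole proteins may impair folding or closure, and tightly tethered fluorophores can change FRET by turning without moving apart. Neighbouring ends can thus outperform mobile loops, although these explanations are unproven and direct comparisons are scarce.

1. Leave the binding protein intact, with a linker and a swappable fluorophore at each end.
2. Combine all your native and circularly permuted donors and acceptors to sample different orientations. Do not guess at favourites.
3. Scan emission with little ligand and with plenty. Retain only clones showing repeatable, opposing changes in the two peaks, whichever one rises.
4. On those clones, try three, five and seven residues in each linker independently.
5. Verify a reversible change in donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).
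6. Measure purified sensor against ligand, competitors and mixtures, then calibrate where it will be used.

If nothing responds, move to exposed loops distant from the binding site.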